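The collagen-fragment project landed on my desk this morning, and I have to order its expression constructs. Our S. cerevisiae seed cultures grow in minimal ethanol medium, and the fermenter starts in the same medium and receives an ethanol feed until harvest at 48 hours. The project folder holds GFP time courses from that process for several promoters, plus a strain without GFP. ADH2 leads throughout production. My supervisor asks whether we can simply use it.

These curves come from GFP accumulating in cells as they grow on supplied ethanol, and our production cells will be growing the same way. I would distrust them if we were planning an unfed minimal glucose batch. There, cells have to switch to their own ethanol once the sugar is gone, ADH2 can be very weak, and a two-day harvest would send me to SSA1 first. But our process has no glucose phase, even in the seed. I can take the ranking as it stands and tell my supervisor yes.

For the record, I will tabulate N = FL / sqrt(FSC × SSC) at each time, using the means for fluorescence and the two scatter channels to allow for size and complexity. The GFP-free strain supplies Nref, and I will plot 100 × (N / Nref − 1).

I will order the fragment behind ADH2 and the second-best promoter, keeping the reporters' locus and terminator. Then I will run our normal feed and compare growth and titre, since collagen may be harder for the cells to make than GFP.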